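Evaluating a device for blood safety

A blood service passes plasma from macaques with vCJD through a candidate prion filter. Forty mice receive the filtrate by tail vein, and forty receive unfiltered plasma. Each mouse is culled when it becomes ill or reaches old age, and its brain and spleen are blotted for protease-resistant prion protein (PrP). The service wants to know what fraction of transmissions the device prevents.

A positive blot arises only when infection leaves resistant PrP in the sampled organ. After intravenous blood exposure, some mice, including healthy-looking aged survivors, have deposits detectable only by spinal cord immunohistochemistry. Others develop transmissible neurological disease without detectable abnormal PrP. Plasma favours these forms, so brain and spleen counts could exaggerate protection.

Immunostain cervical, thoracic and lumbar cord from every mouse, and score signs and lesions blind against age-matched controls. Calculate 1 − (filtered attack rate ÷ unfiltered attack rate) for blot positives, then add mice with deposits, then those with unexplained signs or lesions. Shrinking protection suggests atypical breakthrough.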